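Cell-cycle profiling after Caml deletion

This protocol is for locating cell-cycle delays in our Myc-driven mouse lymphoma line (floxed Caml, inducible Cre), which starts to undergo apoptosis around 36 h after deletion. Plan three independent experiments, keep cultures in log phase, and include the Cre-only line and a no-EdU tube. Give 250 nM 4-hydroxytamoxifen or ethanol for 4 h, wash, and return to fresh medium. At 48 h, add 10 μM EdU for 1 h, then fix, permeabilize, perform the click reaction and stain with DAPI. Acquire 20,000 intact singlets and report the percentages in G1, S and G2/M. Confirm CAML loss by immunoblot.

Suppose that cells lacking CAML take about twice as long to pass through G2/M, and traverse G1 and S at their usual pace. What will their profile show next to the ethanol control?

EdU marks cells that are making DNA, while DAPI separates the unlabelled cells into G1 (2N) and G2/M (4N). In an asynchronous culture, each phase's share roughly reflects the fraction of the cycle spent there. Lengthening one phase raises its share and lowers the others, even when their durations are unchanged.

As a rough example, take a control with 35% G1, 50% S and 15% G2/M. Doubling G2/M changes the weights to 35:50:30, giving about 30%, 43% and 26%. The EdU intensity of S-phase cells should stay similar.

These are percentages of survivors, and the harvest comes about 12 h after apoptosis begins, so death could also shape the profile. Preferential loss from G1 or S would push in the same direction as the delay, enlarging the G2/M excess, while loss spread evenly across phases would leave it unchanged. Only substantial death concentrated in G2/M would hide it, and nothing given points to that. Mimicking the whole shift without a delay would require selectively losing about half the G1 and S cells. If death is that extensive at 48 h, use a harvest at about 30 h, with CAML loss confirmed, to establish the cause.

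With the stated delay, expect CAML-deficient cells to show a larger EdU-negative 4N population than the ethanol control, with G2/M rising somewhat less than twofold and both G1 and S falling modestly.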